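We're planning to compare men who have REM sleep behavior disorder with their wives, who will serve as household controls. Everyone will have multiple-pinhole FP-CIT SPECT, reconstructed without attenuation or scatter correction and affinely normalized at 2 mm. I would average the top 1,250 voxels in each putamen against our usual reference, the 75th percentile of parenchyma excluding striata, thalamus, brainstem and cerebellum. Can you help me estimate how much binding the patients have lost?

A straight comparison would probably overstate the loss. A constant voxel count yields higher binding ratios in smaller heads, and the wives' heads will be smaller on average.

Get each person's DET, the absolute determinant of the native-to-template affine in millimeters, which increases as heads get smaller. Average the top round(1,250 × DET^0.6) voxels, divide by the reference and subtract one. Expect that to roughly halve the head-size trend. Because diagnosis and sex coincide in your design, also recruit male controls, and estimate the loss with age, sex and DET as covariates.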